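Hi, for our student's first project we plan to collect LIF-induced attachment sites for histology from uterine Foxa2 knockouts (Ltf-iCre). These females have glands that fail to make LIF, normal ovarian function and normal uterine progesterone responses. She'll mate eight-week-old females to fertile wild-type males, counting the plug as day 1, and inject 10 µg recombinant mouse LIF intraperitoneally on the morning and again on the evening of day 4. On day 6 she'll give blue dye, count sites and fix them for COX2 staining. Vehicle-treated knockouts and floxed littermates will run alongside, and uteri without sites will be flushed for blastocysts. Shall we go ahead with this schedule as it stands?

We are using injected LIF to replace the pulse that glands normally release in response to the day 4 rise in estrogen. For that to work, we need blastocysts in the uterus, a progesterone-primed lining and an epithelium that can still respond to LIF.

With normal ovaries and fertile males, we expect embryos to arrive by the morning of day 4, counting the plug as day 1. Ovarian function and progesterone responses are both normal, so we have no reason to add steroids. We might worry about the rescue if these uteri lacked glands, since glands supply other factors needed for decidualization. But Ltf-iCre acts from around puberty, after glands have formed, and ours are present. FOXA2 is also confined to the glands, so the luminal cells that receive the LIF signal should remain competent. Incomplete deletion in young females could allow spontaneous implantation, but eight-week-olds are sexually mature, and the vehicle group would reveal any escape.

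Next we consider exposure. Injected LIF clears quickly, but it only has to trigger attachment, and two 10 µg doses on day 4 are a conventional replacement regimen covering the natural window. Attachment normally starts late that night. By day 6, even somewhat delayed sites should leak blue dye and show COX2 around the embryo. Normal sites will already be decidualizing, with COX2 shifting toward the mesometrial side, so the floxed littermates give us the appropriate reference. Any later need for glandular secretions falls after our collection.

Finally, a blank uterus could mean either failed rescue or a plug without pregnancy. Flushing addresses that, because recovered blastocysts show that embryos were available and did not attach.

None of these risks gives us a reason to alter the design. We should go ahead with the schedule as it stands.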